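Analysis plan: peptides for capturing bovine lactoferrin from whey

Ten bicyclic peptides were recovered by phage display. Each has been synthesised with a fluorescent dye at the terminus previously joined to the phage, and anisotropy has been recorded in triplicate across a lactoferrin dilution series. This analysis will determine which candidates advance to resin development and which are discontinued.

These readings arise when a dye-bearing peptide binds protein and tumbles more slowly, so each Kd belongs to the conjugate. A terminus that tolerated phage may still be disrupted by dye, making nanomolar binding appear micromolar. How often this happens is unknown. We will therefore classify weak candidates as unresolved, repeat their titrations with the dye at the opposite terminus, and measure all ten unlabelled by surface plasmon resonance. Unlabelled affinity will set the ranking. No candidate will be discontinued for weak binding unless its unlabelled form is also weak.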